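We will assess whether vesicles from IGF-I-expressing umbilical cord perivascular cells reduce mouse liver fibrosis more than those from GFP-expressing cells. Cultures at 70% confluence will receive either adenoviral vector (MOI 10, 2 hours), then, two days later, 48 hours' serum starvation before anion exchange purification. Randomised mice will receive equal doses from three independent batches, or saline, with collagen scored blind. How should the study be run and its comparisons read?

An adenoviral vector enters the cell and expresses its gene from DNA that remains outside the chromosomes. Entry can also trigger innate signalling and change secretion, which might weaken the vesicles' natural anti-inflammatory activity. Both cultures, however, receive vector at MOI 10 for two hours, followed by the same recovery, starvation and purification. Any general effect of transduction is therefore shared and cannot account for a difference between them. It would matter for a claim about unmodified cells, which we are not making.

We will run the study as designed, processing paired IGF-I and GFP cultures together and distributing all three batches evenly among the treated mice. The primary comparison will be collagen area in IGF-I versus GFP recipients, reported with a confidence interval and allowing for batch. Comparing each with saline will show whether either preparation reduces fibrosis.

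If both beat saline by similar amounts, the preparations work without a demonstrated gain from IGF-I. If collagen is consistently lower in IGF-I than in GFP recipients, we will conclude that IGF-I expression yields the more antifibrotic preparation.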